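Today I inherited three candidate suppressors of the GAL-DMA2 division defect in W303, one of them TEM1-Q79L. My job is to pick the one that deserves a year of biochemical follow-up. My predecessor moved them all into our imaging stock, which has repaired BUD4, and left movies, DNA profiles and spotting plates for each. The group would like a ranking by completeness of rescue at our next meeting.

Using one stock throughout looks tidy, but it gives me a ranking for full-length Bud4 only. Activated Tem1 restores septin clearance and proliferation with either allele, yet restores division by cytometry only with W303's own truncation. I could discard a good candidate because of a repair made for microscopy. Nor can I apply a blanket correction, since some rescues, such as Cdc14 tethered to spindle pole bodies, work with intact BUD4.

Here is what each candidate needs.

1. I will assemble eight strains, sharing controls where possible: neither change, defect only, suppressor only and both, each with repaired and native BUD4. I cannot take the shortcut of deleting the gene, because deletion itself lets most DMA2-overexpressing cells clear their septins.

2. I will give them all the same Shs1-mCherry and Myo1-GFP markers.

3. I will spot all eight and examine uninduced cultures too, since full-length Bud4 can harm some sensitized strains before induction.

4. For cytometry on all eight, I will add galactose 30 minutes before G1 release and sample into the second cycle. Returning 1C means division, and rising 4C means replication without separation.

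5. I will film the four repaired strains about every two minutes, since splitting normally leads constriction by only four to five. I also need movies of at least the truncated defect and suppressed strains.

6. I will call each collar split, cleared or persistent, and log constriction separately. Counting only double rings would miss rescued cells that simply lose their septins. Rebudding will separate failed cytokinesis from mitotic arrest.

7. I will confirm the unsuppressed defect in each background, combine readouts within it, and only then compare alleles. Constriction without 1C recovery suggests trouble with septation or separation, however healthy the colonies look.

The group will get a table of rescued steps by allele, and any earlier ranking will be provisional. The effect is unexplained and known from cells with weakened mitotic exit signaling, so I will not extrapolate beyond W303.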